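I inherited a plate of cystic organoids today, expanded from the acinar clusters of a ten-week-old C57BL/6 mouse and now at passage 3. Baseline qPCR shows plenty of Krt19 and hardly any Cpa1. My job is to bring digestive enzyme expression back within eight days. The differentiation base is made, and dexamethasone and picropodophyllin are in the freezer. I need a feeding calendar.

My instinct is to give dexamethasone throughout and finish with picropodophyllin, but both are early triggers that hinder later maturation. I will therefore give them together on days 0 and 2, at 10 µM dexamethasone and 0.2 µM picropodophyllin. On days 4 and 6, I will exchange all the medium for base without either, then harvest on day 8. Krt19 and Mki67 would drop even if I left the drugs in, which could fool me. I will judge success by the late climb in Amylase and Cpa1 against continuously treated wells.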